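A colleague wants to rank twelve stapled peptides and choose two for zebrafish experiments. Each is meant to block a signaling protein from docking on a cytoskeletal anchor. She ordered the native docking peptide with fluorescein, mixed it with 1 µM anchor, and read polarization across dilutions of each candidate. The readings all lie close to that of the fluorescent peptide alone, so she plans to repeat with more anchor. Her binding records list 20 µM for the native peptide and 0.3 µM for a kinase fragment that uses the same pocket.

A competitor can lower polarization only by releasing tracer that was bound to begin with. Here about 5% was bound at best, so these readings cannot rank the candidates. Raising the anchor to 20 µM would restore signal, but would consume protein and make strong inhibitors look weak and alike. The labeled peptide's solubility is also unchecked.

She should label the kinase fragment, with its established boundaries, and use the native docking peptide unlabeled as the control. After confirming that the new tracer dissolves, she should measure its Kd and set total anchor to Kd × f/(1 − f) + f × L. With a bound fraction f of 0.5, total tracer L of 0.04 µM and an unchanged Kd, that is 0.32 µM.

Native peptide, titrated to about 400 µM, must produce a sigmoidal fall toward the free-tracer reading. She can then rank the candidates by fitting the full competitive equilibrium. Before using fish, she should confirm by pull-down that her choices block the signaling protein, bearing in mind that they may block the kinase too.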